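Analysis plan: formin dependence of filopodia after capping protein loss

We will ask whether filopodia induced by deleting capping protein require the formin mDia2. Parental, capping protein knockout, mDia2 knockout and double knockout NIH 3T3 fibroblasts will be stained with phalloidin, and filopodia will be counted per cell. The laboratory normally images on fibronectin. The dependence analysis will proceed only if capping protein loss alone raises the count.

Surfaces. All four genotypes will be plated on poly-L-lysine as well as on fibronectin coated at 20 µg/mL for one hour. Capping protein knockout NIH 3T3 cells produce many filopodia on poly-L-lysine, but on fibronectin they produce excess stress fibers and focal adhesions instead. Using fibronectin alone would stop the study for the wrong reason, with no excess for mDia2 deletion to remove.

Handling. Serum and time after seeding will be constant across surfaces. Washing and fixation will be gentle to retain loosely attached knockouts.

Entry criterion. We will subtract the parental mean count from the capping protein knockout mean separately for each surface. A clear excess on either meets the criterion. A null result on fibronectin will not count against an excess on poly-L-lysine. If neither shows an excess, the negative conclusion will cover only those two surfaces.

Dependence analysis. On the surface that meets the criterion, we will compare the effect of capping protein loss with and without mDia2, and report the answer for that named surface.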